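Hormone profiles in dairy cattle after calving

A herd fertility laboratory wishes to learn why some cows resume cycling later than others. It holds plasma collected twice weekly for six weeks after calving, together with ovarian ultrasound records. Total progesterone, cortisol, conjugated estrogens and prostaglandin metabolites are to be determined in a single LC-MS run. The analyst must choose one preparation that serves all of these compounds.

A hurried analysis could report scarce hormones as absent, because precipitating protein removes some bound analyte. Pretreatment with phosphoric acid can deepen the loss. Instead, first shake the plasma with proteinase K (0.4 mg/mL) and calcium chloride (5 mM) for 15 minutes at 37 °C. Then add half a volume of 0.1 M ZnSO4 and one volume of cold methanol, centrifuge, and load the supernatant onto HLB after dilution to about 25% methanol. The gain in cattle is uncertain, so confirm it against undigested aliquots using raw peak areas.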